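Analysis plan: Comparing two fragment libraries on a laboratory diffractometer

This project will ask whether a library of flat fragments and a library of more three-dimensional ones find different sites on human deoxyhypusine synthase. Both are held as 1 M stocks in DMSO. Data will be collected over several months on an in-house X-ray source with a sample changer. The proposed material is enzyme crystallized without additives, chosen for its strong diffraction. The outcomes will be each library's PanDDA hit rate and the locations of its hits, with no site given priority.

The conventional design would soak both libraries into the apo crystals and count the hits, but with this enzyme false events would swamp the analysis. Its NAD-binding loops are disordered without the cofactor and account for most of these events, while a partly ordered N-terminus contributes others. The disorder belongs to the crystals, so collecting in-house does not avoid it. We will therefore use NAD co-crystals, in which the loops are ordered and the screen is interpretable.

**Crystals.** Protein at 20 mg/mL will receive 5 mM NAD before being mixed 1:1 with mother liquor. Crystals from each batch will be divided between the libraries.

**Soaks.** Stocks will be diluted tenfold in mother liquor to 100 mM fragment and 10% DMSO. After 24 hours of soaking, two crystals per fragment will be flash-cooled. The libraries will be interleaved during collection.

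**Event detection.** All datasets will be processed with one search model, built as fully as the density supports, and analyzed together in PanDDA.

**Hit calling.** A fragment will count as a hit when its event density supports a ligand model in at least one crystal. Events near the N-terminal ball-and-chain motif will remain eligible, because fragments are found there even though it stays partly flexible with NAD. Residual density adjoining a ligand will be examined as a possible alternative protein conformation.

**Outcomes.** Each library's hit rate will be its number of hit fragments divided by its number of fragments with usable data, reported with a binomial confidence interval. Hits will also be tabulated by site.

**Sites covered.** The NAD pocket will be occupied for both libraries alike. We will compare them across the rest of the active site, its entrance tunnel and the remaining surface of the NAD-bound enzyme.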